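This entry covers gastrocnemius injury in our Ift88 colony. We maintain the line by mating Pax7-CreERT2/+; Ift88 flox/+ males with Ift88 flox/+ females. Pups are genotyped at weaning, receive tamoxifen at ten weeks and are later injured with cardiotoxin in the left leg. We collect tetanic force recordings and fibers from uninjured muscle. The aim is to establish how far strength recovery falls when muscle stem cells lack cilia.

The tempting shortcut is to fill control cages with every pup that is not a knockout. Avoid it, because deleting even one Ift88 copy in these cells can reduce ciliation and repair. The first two steps matter most.

1. Pair Cre-positive flox/flox mice with Cre-positive +/+ littermates, and give both tamoxifen. This matches driver and drug exposure. Cre-negative flox/+ mice keep both copies but cannot control for Cre.

2. Keep Cre-positive flox/+ mice out of the controls. Pooling multiplies the effect by (1 − ph), where p is their share of controls and h is their fraction of the knockout deficit. Our cross gives p = 2/3 among Cre-positive non-knockouts. Although adding them triples the control group, it costs power once h exceeds roughly 0.3.

3. Plan n ≈ 16(SD/difference)² mice per group for 80% power at 5% significance. Take the difference from a pilot, because controls may also remain below baseline. Breed about 8n pups, since each required genotype is one eighth of births.

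4. Record force before injury and on days 7 and 14. Divide by each animal's baseline to allow for differences in starting strength. Expect knockouts to be down by roughly half at one week and a fifth at two.

5. Stain uninjured fibers for PAX7, detyrosinated tubulin and FOP, which mark stem cells, ciliary shafts and ciliary bases. Require a shaft, because FOP remains when the cilium is gone.

6. Score cilia as absent, under 1 µm or longer on about 20 fibers from each of at least four mice per genotype. Compare percentages per mouse, since animals with partial loss still have some cilia.

7. If you keep heterozygotes, calculate h = (control − heterozygote)/(control − knockout), because the size of their deficit is poorly established. Report them separately even if a small sample shows no significant difference.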